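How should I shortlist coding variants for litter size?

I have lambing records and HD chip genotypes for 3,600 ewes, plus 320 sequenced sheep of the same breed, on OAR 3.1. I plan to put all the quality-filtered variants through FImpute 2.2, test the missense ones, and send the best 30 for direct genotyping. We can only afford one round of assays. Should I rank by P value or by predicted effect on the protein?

Use both, but first establish where your genotypes are trustworthy. As planned, you may get no chromosome 10 at all. FImpute can abort over a short region with excess sequence variants and few chip markers, and similar regions impute badly even when it finishes.

Count both per 1-Mb window beforehand, and mark windows that are marker-poor and variant-rich relative to the chromosome median. Drop chromosome 10 at 70–74 Mb from both genotype files and the map, then reindex. That crash is thinly documented, so see whether your counts single out the interval too. Remove other marked blocks only if their chromosome fails, worst first, and record removals as untested.

Next, run five-fold cross-validation, reducing withheld sequenced sheep to chip markers. Be sceptical of hits in windows where true and imputed genotypes correlate below about 0.7.

Eagle followed by Minimac3 is slower and should finish, though it won't rescue that interval. Start its R² filter at 0.4 and calibrate against your validation. Expect to lose roughly two-thirds of missense variants, so review the rejects before choosing your 30.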